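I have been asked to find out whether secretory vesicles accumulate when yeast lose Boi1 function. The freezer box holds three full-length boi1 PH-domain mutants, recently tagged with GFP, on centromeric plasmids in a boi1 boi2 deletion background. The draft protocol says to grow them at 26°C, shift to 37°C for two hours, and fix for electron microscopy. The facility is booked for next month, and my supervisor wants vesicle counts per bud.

My counts will mean little unless the shift really disables Boi1. I cannot assume 37°C does, because alleles like these can fail at 35°C and recover at 37°C, possibly as rising PI(4,5)P2 props up the PH domain. I could photograph normal buds and wrongly conclude that Boi1 is irrelevant to secretion. Turning the heat higher offers no guarantee either.

So I will first spot dilutions of all three mutants and the tagged wild type at 26°C, 33°C, 35°C and 37°C, measure the shelf temperatures, and read growth after two days. I must use the tagged constructs, since changing a construct can change its profile. I will also leave them on plasmids, as integration has not yielded such alleles.

For each mutant, I will shift to a temperature where it fails and the control grows, probably 35°C. Plates do not tell me how quickly function is lost, so I will follow growth in liquid, with a thermometer in the bath, before choosing the fixation time. Then I can count vesicles against identically treated wild type.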